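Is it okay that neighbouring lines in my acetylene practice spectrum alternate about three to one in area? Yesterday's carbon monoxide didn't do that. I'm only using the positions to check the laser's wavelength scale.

Yes, that is exactly what acetylene should do, and it doesn't affect your wavelength check. Its two hydrogen nuclei are identical, and their spins can combine in three ways that go with odd rotational levels of the ground state but only one way that goes with even levels. Lines starting from odd J are therefore about three times as strong as their neighbours. Carbon monoxide has two different nuclei, so its intensities vary smoothly.

Both the strong and weak lines are good for calibration. Choose isolated ones spread across your scan, ideally five to ten, fit their centres and plot measured minus tabulated position against wavelength. A constant difference is an offset, while a slope means the scan scale needs correcting. HITRAN has suitable positions, as do NIST's acetylene tables if you are near 1.5 µm. Both use vacuum values, so make sure your laser readout does too, since air wavelengths are about 0.4 nm shorter there.

The alternation even gives you a free check on your line numbering. If your strong lines match odd lower-state J in the table, you haven't slipped by one line.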